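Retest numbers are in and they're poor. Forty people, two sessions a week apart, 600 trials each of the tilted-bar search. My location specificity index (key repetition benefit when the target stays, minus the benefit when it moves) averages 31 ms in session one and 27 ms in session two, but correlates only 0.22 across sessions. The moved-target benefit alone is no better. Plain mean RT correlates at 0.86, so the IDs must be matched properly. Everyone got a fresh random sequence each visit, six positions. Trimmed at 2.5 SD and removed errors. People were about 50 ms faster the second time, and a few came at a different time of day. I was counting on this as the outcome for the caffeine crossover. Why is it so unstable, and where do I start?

Most likely it's trial noise. With six positions, only about 100 trials repeat location, 50 per key condition. Assuming a 150 ms RT SD, each person's index has a standard error near 33 ms, as large as the effect. Practice and time of day probably matter less.

Start with odd/even split-half reliability within sessions. Similarly poor values indicate noise, while good ones suggest day-to-day change.

The crossover may still work, since your group effect replicates and power depends on the SD of session differences. If that's 45 ms, forty people give 80% power for a 20 ms change. For smaller changes, double the trials and pilot 50% location repeats, together nearly halving the error. Add a practice session and fix testing times.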